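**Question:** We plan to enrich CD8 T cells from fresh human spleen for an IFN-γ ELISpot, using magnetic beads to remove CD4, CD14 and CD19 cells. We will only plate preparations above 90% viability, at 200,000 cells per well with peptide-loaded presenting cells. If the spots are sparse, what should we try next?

**Best answer:** Most people would suspect dying cells, but your viability cutoff makes that unlikely.

Look instead at removing cells on the strength of one marker. Anything aimed at a marker reaches all its bearers, including ones nobody had in mind. When researchers studying the mouse colon chemically activate the whole Piezo2 cell lineage, females struggle to breathe, probably because lung nerves belong to it too.

Your CD14 beads are meant for monocytes, but might also take T cells and make the donor look unresponsive. In human liver, some genuine CD8 T cells carry CD14, apparently picked up from myeloid cells, and they are unusually good cytokine producers. Labs report differing frequencies even there, so loss on a spleen column is a possibility to test.

Stain fresh, undepleted spleen with CD14 in a channel by itself. Block Fc receptors, gate live, single CD3-positive, CD8-positive lymphocytes, and set the CD14 boundary with a fluorescence-minus-one control. If an appreciable fraction is positive, omit the CD14 beads and sort by scatter, CD3 and CD8, then compare both preparations from the same donor.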